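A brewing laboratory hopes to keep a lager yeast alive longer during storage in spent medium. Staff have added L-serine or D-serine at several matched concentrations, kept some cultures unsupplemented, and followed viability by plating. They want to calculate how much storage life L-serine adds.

Let untreated mean lifespan be U. At concentration c, write D(c) = U + a(c) and L(c) = U + b(c). Then L − D = b − a, which equals the total benefit only if a is zero. Showing that D-serine neither replaces the nutrient nor shifts pH cannot establish that, since other mechanisms remain. Indeed, a can be positive in laboratory yeast at 10–30 mM despite being negligible at 5 mM. Therefore estimate L − U, D − U and L − D, with confidence intervals, at every concentration. The threshold is known for just one strain and medium, so measure it anew here.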